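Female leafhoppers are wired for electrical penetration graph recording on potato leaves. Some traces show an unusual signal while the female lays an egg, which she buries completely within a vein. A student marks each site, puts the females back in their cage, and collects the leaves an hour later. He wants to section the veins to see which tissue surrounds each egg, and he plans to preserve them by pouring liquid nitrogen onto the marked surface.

Pour onto the marked surface as planned.

Question 1. When would that be a poor choice?

It is risky when a feeding insect's stylets must remain in the leaf, since the jet can push the animal away and uproot them. One then pours on the far side, with the insect underneath.

Question 2. What settles the matter here?

The females are gone and the eggs are enclosed in tissue, so the jet has nothing to knock loose.

Question 3. What should the student do next?

He should freeze each site directly, keep it cold, and section through the mark.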